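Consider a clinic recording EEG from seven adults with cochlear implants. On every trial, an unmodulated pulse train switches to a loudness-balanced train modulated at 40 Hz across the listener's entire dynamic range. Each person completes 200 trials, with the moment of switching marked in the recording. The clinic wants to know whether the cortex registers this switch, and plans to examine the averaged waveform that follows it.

The cortical change response misleads when used to find a depth threshold, because it usually disappears at partial depths that are still encoded. That task calls for a steady-state response verified by its phase delay. Here, every switch is to full depth and the question concerns the change itself, so the planned analysis is appropriate.

Remove stimulation artifact, reject noisy trials, correct the baseline and average around the switch. Compare the N1–P2 deflection with the residual noise. A reliable deflection shows that the cortex registered a change, while an absent one remains inconclusive.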